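A drop of concentrated phage leaves a cloudy patch on a bacterial lawn, yet dilutions give no plaques. The virus may still be multiplying, because a plaque also requires repeated spread through agar.

A rat with a spinal injury scores zero on a rotating rod. It may be capable but unwilling to try. Both scores hide an additional requirement.

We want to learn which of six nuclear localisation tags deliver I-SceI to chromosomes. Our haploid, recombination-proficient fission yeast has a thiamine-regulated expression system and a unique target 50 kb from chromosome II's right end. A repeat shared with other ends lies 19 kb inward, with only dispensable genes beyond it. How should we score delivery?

The tempting score, cell death, is a conditional consequence of the event we want. Such scores miss every positive that fails the condition.

| Event | Signal | Also required |
|---|---|---|
| Phage multiplication | Plaque | Spread |
| Motor ability | Time on rod | Willingness |
| Nuclear entry and cutting | Death | Failed repair |

Refusal affects only some rats, but here nearly every cut cell escapes, so good tags would be rejected wholesale. The tip is lost, and DNA is degraded back to the repeat, where recombination supplies a new end without any added donor.

Since survival cannot report cutting here, insert a marker between target and telomere. Induce without selecting for it, recover colonies on noninducing medium, and replica-plate. Score loss above uninduced background, confirming by PCR because markers near telomeres can be silenced. Before ranking tags, check that loss tracks early cutting, measured by quantitative PCR across the target.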